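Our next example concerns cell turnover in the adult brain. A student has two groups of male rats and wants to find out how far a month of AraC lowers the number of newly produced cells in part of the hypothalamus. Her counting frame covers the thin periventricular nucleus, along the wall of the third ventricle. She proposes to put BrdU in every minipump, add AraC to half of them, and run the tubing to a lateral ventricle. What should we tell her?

She should infuse the two drugs together, just as she proposes. The deciding fact is the position of her counting frame. Cerebrospinal fluid flows from the lateral ventricle into the third, directly past the tissue she studies. Had she picked a lateral structure, such as the medial amygdala, both compounds would probably be cleared before getting there. She would then have to give the label systemically and establish separately that the inhibitor worked at that site. Along the ventricular wall, that obstacle is absent.

So let us walk through her procedure. She begins by randomizing the animals. She makes up BrdU at 4.5 µg/µL in artificial cerebrospinal fluid, and a second solution that is identical except that it also contains AraC at 33 µg/µL. She loads and primes the pumps, places each cannula in the lateral ventricle, and lets the infusion run at 0.11 µL/h for 28 days, checking the animals' condition as she goes. Multiply that out and you get 2.64 µL a day, carrying roughly 12 µg of label and, where present, 87 µg of inhibitor.

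Next she fixes the brains and verifies the cannula tracks. She takes sections at the same levels from every rat, stains them for BrdU, and counts without knowing the treatment. Each animal contributes one observation.

Finally, she divides the AraC group's mean by the control group's mean and subtracts that ratio from one. This is her fractional knockdown, which she reports with its uncertainty. Notice that the pump gives her continuous labeling and spares the rats a month of daily injections.

Her result answers the question she asked, about cell numbers in that strip of tissue. Other regions bordering the ventricles will have been exposed too, so she could not pin any change in physiology on her nucleus alone.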